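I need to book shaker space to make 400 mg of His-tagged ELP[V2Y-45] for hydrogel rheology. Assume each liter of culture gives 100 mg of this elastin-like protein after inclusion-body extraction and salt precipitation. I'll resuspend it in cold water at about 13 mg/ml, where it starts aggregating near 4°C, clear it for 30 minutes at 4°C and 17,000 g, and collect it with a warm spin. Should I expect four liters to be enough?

No. Four liters allows for no losses, and your cold spin can discard about a third of the product. The transition is spread over a temperature range, so most of this protein can stay in the supernatant while more pellets the longer you spin.

Change that step before scaling up. Pre-chill the rotor, spin for 2 minutes at 4°C and 17,000 g, and save the pellet. For this construct, that roughly halves the loss. Keep the warm collection spin at a full 20 minutes at 25°C and 17,000 g.

The liters you need equal 400 divided by the milligrams recovered per liter. Losing a third would mean six liters, while losing a sixth would mean just under five, both before any later losses.

Your centrifuge may behave differently, so first spin matched pilot aliquots for 2 and 30 minutes and compare volume-matched pellets and supernatants on a gel. Look at contaminants too, because it isn't established whether the short spin costs purity. Reserve six liters provisionally, and set the final volume from the pilot's overall recovery at the shortest spin that is clean enough.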